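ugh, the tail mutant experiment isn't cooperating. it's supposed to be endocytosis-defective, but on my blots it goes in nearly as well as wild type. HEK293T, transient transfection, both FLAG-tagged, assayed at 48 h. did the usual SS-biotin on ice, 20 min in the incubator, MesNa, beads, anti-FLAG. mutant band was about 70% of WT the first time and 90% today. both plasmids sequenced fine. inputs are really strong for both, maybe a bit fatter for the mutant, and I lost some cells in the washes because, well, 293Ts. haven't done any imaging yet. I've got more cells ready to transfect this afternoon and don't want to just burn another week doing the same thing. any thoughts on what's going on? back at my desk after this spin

My bet is overexpression. At 48 h, 293Ts can make enough receptor to saturate the sorting machinery, so WT goes in at nearly the background rate and looks like the mutant. This afternoon, transfect a fifth, a tenth and a twentieth of your usual DNA, topped up with empty vector, and assay at 24 h. Use poly-D-lysine plates if you can, reverse transfecting as you replate.

Three other things could be hiding the difference, likeliest first:

1. There's more mutant on the surface, as you'd expect if it's defective. With twice the surface pool, your 70 to 90% would really be 35 to 45%. Include a labeled, unstripped well for each construct and express uptake as a fraction of that, since inputs can't tell you this.
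2. Twenty minutes is too late. WT may have plateaued through recycling while the mutant catches up. Try 2, 5 and 10 minutes, using prewarmed medium and a water bath, because an incubator warms plates slowly.
3. Background is dominating both bands, from incomplete stripping or biotin entering damaged cells. Stripping efficiency varies between labs, so include a stripped, never-warmed well for each and subtract it. Aim for well below the warmed signal, since even 2% leftover surface label is half the band if only 2% goes in. If it's high, use three 15-minute rounds of fresh 50 to 100 mM MesNa at pH 8.6, then iodoacetamide. GAPDH in the pulldown suggests leaky cells or insufficient bead washing.

To keep tomorrow manageable, run just surface, stripped zero and 5 minutes at each dose, then do the time course at the lowest dose you can quantify. Wash gently with PBS containing calcium and magnesium. Also check a shorter exposure of today's blot now, since saturated bands compress differences.

Probe the new pulldowns for endogenous transferrin receptor too. If that internalizes well and the mutant still matches WT at low expression after surface correction, try anti-FLAG feeding (if the tag is extracellular) and compare dim cells by microscopy. Equal uptake there would suggest a second signal or another route in these cells.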